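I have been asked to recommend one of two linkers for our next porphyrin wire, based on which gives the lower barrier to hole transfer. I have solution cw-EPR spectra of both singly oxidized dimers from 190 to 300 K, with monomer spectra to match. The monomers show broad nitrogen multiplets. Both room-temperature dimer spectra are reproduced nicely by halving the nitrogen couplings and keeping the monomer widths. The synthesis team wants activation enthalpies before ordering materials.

My barriers depend on the rates, and those halved-coupling fits establish neither fast exchange nor negligible protons. Hopping narrows hidden proton structure while finite exchange adds width, so the two may cancel. Nitrogen-only simulations could fit badly or inflate the rates, distorting my Eyring slopes.

I need frozen-solution ¹H ENDOR of each dimer and its linker-bearing monomer. Matching spectra will support transferring the couplings. I will simulate the ENDOR to check DFT values, then exchange the largest isotropic proton couplings alongside nitrogen.

At every temperature, I must refit the monomer's residual width with those protons included and exchange negligible. Otherwise I count them twice. With that width fixed, I will fit only k, taking error bounds where the root-mean-square deviation rises by 5%.

Before calculating barriers, I will check near-infrared bands for localization and discard temperatures where a similarly sized delocalized dimer shows tumbling broadening. The expected bias is theoretical and the approach rests on one dimer, so I will also fit without protons and see whether my recommendation changes.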